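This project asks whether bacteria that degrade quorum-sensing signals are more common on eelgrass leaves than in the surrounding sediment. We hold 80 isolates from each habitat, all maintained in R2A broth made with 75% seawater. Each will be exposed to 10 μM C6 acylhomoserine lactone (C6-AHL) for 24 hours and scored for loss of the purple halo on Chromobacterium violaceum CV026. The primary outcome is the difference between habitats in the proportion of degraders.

Isolates will be grown in seawater R2A but incubated with AHL in phosphate-buffered saline (PBS). The medium alone can abolish the halo, which would push both proportions toward 100% and conceal any habitat difference.

After confirming that AHL incubated in cell-free PBS gives a strong halo, we will pellet 0.5 mL of each turbid culture, remove all medium, wash once and resuspend in 0.5 mL PBS containing 10 μM C6-AHL. Suspensions will shake at 30°C for 24 hours alongside cell-free PBS with and without AHL. Equal volumes of supernatant will then be tested on CV026.

A result will enter the analysis only if its final pH is below 7.5 and its incubated AHL control is clearly purple. Hits will be retested with heat-killed cells and confirmed by liquid chromatography with mass spectrometry. Nearly universal positives will prompt a search for an artifact.

For each habitat, we will divide confirmed degraders by validly tested isolates and report the difference with a confidence interval. Both proportions may be underestimates, because pelleting discards secreted enzymes and PBS may stress salt-dependent isolates.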